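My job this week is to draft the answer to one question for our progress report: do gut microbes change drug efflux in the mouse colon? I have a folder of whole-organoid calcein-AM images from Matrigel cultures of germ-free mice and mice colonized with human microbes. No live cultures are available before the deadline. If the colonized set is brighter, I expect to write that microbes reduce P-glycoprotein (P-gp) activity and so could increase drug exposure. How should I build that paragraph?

First I must take out the step from brighter to less P-gp, because the whole drug-exposure argument rests on it. Colon organoids from mice colonized this way do look brighter than germ-free ones. But the colon tissue of colonized mice has more P-gp transcripts and more staining, so my draft could have the direction wrong.

The pictures can't decide it. Esterases have to cleave calcein-AM before I see anything, which makes brightness depend on uptake and hydrolysis as well as export. And in the usual apical-in organoid, export goes into the enclosed lumen, still inside what was photographed. Nor will I write that microbes increase efflux, since tissue expression alone doesn't measure pumping.

For future work I'll propose organoid-derived monolayers and rhodamine 123, which needs no enzyme to fluoresce, comparing transport with and without a selective P-gp inhibitor. I'll present that as a first design to be adjusted.

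The paragraph will describe the brightness difference and say, "These images cannot separate dye hydrolysis from efflux, and they leave the effect of colonization on P-gp activity unknown." I'm dropping the drug-exposure prediction.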